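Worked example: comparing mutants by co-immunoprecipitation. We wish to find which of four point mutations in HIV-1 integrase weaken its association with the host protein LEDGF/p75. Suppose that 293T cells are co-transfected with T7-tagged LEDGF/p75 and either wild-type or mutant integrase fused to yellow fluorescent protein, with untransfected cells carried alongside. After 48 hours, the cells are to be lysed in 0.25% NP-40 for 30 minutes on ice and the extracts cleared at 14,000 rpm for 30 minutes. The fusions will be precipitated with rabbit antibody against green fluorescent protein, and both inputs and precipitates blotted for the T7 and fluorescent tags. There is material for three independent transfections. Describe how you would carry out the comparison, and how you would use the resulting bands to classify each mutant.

I first wonder whether LEDGF/p75 could stick to the fluorescent tag, antibody or beads. Untransfected cells cannot tell me, since they contain no T7 protein. However, sticking would have to approach the wild-type signal to hide a defect, which is unlikely for such a tight interaction, and it should be similar across mutants. I would measure that floor with T7-LEDGF/p75 plus unfused fluorescent protein.

Both partners also bind chromatin, so some complex will be lost during clearing. Overexpression should leave a usable soluble pool, but I would compare cleared inputs in case the mutants extract differently.

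I would precipitate equal amounts of extract at roughly physiological salt, wash identically, and blot within the linear range, using a detection antibody that avoids the rabbit heavy chain near the roughly 60 kDa fusion. For each transfection, I would divide background-subtracted T7 signal by precipitated fusion and express this relative to wild type. With comparable T7 inputs, I would call ratios near wild type retained binding, consistently lower ratios weakened binding, and background-level signals undetectable binding. A mutant that is barely expressed or recovered would remain unclassified until its levels were matched.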